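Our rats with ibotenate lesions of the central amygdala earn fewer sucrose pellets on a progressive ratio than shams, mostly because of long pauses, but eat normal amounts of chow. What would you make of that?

My best bet is reduced incentive motivation, with the rats slower to resume work as the cost rises. Normal chow intake argues against appetite loss, but says little about effort or liking sucrose.

Look at where the pauses fall. Pauses after reward that grow with the ratio, with normal pressing speed within bouts, support an effort account. Slow pressing or pellet collection even at low ratios suggests a motor problem, while pauses scattered throughout suggest distraction. If video shows abrupt arrest or twitching, record EEG during a session, since losing this mostly inhibitory nucleus can cause seizures in mice, though the risk in rats is uncertain.

Next I'd run FR1, free pellet consumption and a 1% sucrose preference test at matched food restriction. If those are normal, try lever pressing with free chow available, where a shift toward chow would strengthen the case. Check the lesions for basolateral spread before crediting the central nucleus.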